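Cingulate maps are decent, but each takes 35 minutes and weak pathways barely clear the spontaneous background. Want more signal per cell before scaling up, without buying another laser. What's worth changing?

I'd first spend those 35 minutes on more repeats at fewer sites. Run one coarse map at 75 to 100 µm spacing, then repeat the pathways of interest eight to ten times, choosing regions anatomically to avoid chasing noise. With successive flashes far apart, 0.4 to 0.5 seconds per site usually works, so 256 sites take about two minutes. Four times the repeats halves the noise.

Next, quiet the background with 4 mM calcium, 4 mM magnesium and 5 µM CPP, if you aren't already. Measure charge in a tight window, roughly 7 to 50 ms after the flash, subtract a matched baseline, and pool sites by layer.

For more drive from the same laser, lengthen the pulse from 1 ms to 2 or 3 ms if it allows, or raise MNI-glutamate from the usual 0.2 mM to 0.4 mM in a small recirculating volume. Both enlarge direct responses and cost resolution, so confirm cell-attached that neurons still fire only near their somata.

Check your slice angle too, patching at least 50 µm deep in cells with intact apical dendrites, since severed pathways won't improve with averaging. If a pathway stays marginal, ChR2 in the source population with an LED will recruit many more inputs at once.

Flashes also fire parvalbumin interneurons, which can suppress presynaptic spikes. If you have PV-Cre mice, try silencing them with halorhodopsin and an amber LED, from 7 ms before to 60 ms after each flash. The gain is uncertain in cingulate, so pilot it with and without amber at 5 seconds per site.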